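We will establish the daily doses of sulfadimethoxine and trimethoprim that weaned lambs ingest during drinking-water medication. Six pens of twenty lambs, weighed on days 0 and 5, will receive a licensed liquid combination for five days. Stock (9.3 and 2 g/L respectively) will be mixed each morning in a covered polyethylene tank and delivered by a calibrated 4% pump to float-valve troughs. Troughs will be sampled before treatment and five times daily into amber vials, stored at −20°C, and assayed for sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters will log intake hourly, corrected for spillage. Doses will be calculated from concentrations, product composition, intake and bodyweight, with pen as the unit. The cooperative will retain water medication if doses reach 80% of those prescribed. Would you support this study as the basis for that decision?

The decision depends on the ingested doses of two drugs, but only one is measured. Calculating trimethoprim from product composition assumes that both drugs travel from tank to trough in their original ratio, so that assumption needs the closest examination.

Several other risks are already covered. The covered tank, daily mixing, amber vials and frozen storage limit degradation. Pump drift and dilution by water already in the troughs would show up in the repeated samples. Hourly metering corrected for spillage captures poor palatability and daily drinking patterns. Ruminal breakdown of trimethoprim matters for efficacy, but does not alter the amount swallowed.

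Solubility is harder to dismiss. Sulfadimethoxine is a weak acid that dissolves readily as its salt in alkaline water, whereas trimethoprim is a weak base whose uncharged form dissolves to only roughly 0.4 g/L. A liquid product can hold both with cosolvents, but these lose much of their effect on dilution. At 2 g/L, the probably alkaline stock would contain roughly five times what water alone can dissolve. The intended trough concentration of 80 mg/L would be soluble, but the drug must first spend up to a day in a tank with no stated agitation. Trimethoprim could settle there while sulfadimethoxine passes through normally. The assay would then look satisfactory, and the calculation would credit the lambs with trimethoprim they never received. Licensing does not establish stability at this intermediate dilution unless the label specifically covers it.

As written, the study carries a substantial risk of wrongly passing the 80% threshold. Precipitation seems likely, although its extent depends on the formulation. Support should therefore depend on two changes. First, assay trimethoprim in the trough samples and apply the threshold to each drug separately. Second, before dosing, hold stock made with farm water for 24 hours and measure both drugs at the pump intake level, so that a failing stock can be corrected before the lambs are treated.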